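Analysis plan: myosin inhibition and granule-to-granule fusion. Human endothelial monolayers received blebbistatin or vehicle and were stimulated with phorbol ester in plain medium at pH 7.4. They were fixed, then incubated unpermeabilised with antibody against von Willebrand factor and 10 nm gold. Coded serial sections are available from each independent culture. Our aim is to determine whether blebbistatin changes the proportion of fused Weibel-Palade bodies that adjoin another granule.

We will compare the two groups directly. Antibody present during secretion can combine with actin disruption to inflate cumulative fusion, probably because trapped cargo stalls membrane retrieval, even though actin disruption alone merely leaves granules open longer. Our cells met antibody only after fixation, so it could not have affected release, and no additional arms are needed. For each culture, we will divide the gold-labelled granules clearly touching another granule by all gold-labelled granules. We will report blebbistatin minus vehicle, with a confidence interval, as the drug's effect on this proxy for cumulative fusion.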